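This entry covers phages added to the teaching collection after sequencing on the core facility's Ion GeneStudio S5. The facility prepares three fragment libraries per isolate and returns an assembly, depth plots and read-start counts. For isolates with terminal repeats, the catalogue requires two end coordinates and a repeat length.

1. Enter peak coordinates as approximate and repeat length as a likely minimum. Terminal loss can shift peaks and depth steps identically in all three libraries.
2. Note that either end could extend roughly 75 bp further. Apply no correction, because evidence for that size is sparse.
3. Sanger-sequence virion DNA outward from 150–250 bp inside each repeat boundary, reading well beyond it. One correct end cannot vouch for the other.
4. Record the base before the untemplated A where the signal halves, because one repeat copy ends there. Then update the length.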